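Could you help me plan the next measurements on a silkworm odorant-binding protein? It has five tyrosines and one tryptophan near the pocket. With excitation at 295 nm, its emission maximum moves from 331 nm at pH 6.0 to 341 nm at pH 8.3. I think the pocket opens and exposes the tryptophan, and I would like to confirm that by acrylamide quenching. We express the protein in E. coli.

Light at 295 nm also excites tyrosinate, which some proteins form near pH 8 and which emits at 340-345 nm. That could produce your shift without any opening, and it would distort quenching too.

First make a tryptophan-free mutant and scan it at both pH values, matching concentration and settings. If it barely emits, proceed with acrylamide. If it fluoresces, substitute 7-azatryptophan at the pocket site and measure quenching near 380 nm, exciting at 310 nm. Confirm beforehand that labelling preserves odorant binding and that unlabelled protein gives no band there.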